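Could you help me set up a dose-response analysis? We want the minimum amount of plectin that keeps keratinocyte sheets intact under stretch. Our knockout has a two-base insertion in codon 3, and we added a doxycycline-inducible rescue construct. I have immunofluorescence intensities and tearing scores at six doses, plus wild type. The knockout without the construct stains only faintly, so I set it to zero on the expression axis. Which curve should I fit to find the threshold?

Settle the zero before fitting anything. A frameshift that early can leave protein, probably through initiation at a later in-frame ATG. Your threshold would then omit whatever plectin the cells already make.

1. Delete the whole gene in the parental cells. Check the locus for rearrangements and confirm by qRT-PCR that the transcript is absent.
2. Stain this null together with wild type, the insertion line and every dose, keeping exposures identical and unsaturated.
3. Recalculate expression as (S − N)/(W − N), using the mean intensities of the sample, null and wild type. If the insertion line matches the null across replicates, your original zero stands.
4. Stretch the null too, since it may tear more readily than your current baseline.
5. Plot tearing against corrected expression, fit a sigmoid if the shape supports it, and read off where it crosses your criterion for an intact sheet.

The offset could approach a tenth of wild type, enough to dominate a low threshold. That figure rests on one protein, so use your own measurement.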